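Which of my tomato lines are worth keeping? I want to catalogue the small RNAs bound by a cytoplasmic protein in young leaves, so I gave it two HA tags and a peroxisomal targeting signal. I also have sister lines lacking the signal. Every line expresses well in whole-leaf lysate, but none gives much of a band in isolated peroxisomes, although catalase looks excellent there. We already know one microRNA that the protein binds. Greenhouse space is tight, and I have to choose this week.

Best answer: Let that microRNA decide. Measure it in peroxisomes from both kinds of line, across biological replicates, checking for comparable catalase recovery and its presence in every lysate. Keep lines where it accumulates only with the signal. Your blot shows how much protein remains, and an HA fusion can deliver plenty of cargo while leaving almost no band. Switching to an antibody against the protein may not help. This behaviour has little documentation and may differ in tomato. To see the fusion, run a separate loading series above the amount you use for catalase.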